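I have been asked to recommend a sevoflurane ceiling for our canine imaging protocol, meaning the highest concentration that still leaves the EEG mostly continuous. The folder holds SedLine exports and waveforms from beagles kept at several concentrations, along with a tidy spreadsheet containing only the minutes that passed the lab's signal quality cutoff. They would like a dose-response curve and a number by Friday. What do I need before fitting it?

I need the deleted minutes back. SedLine sometimes calls a motionless dog's suppressed EEG artifact, so that spreadsheet could push my ceiling too high. I'll read the waveforms beside suppression ratio and muscle activity, restore flat stretches with quiet muscles and acceptable impedance, and fit both versions. Minutes that passed need reading too, since low artifact can accompany heavy suppression. Average artifact at depth can far exceed awake levels with sevoflurane yet sit below them with isoflurane or propofol. That difference is unexplained and thinly supported, so our own traces must decide.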